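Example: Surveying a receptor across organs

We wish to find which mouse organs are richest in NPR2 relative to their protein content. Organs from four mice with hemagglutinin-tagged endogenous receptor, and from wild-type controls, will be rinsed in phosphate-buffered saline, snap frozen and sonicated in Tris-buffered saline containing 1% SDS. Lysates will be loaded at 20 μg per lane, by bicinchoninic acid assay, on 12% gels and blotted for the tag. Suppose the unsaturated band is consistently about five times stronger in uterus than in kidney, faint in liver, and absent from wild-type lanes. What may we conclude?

The comparison depends on 20 μg meaning about the same thing in each organ. The bicinchoninic acid assay is usually calibrated with soluble albumin and assumes a similar colour yield from other proteins, with little interference. It tolerates 1% SDS, and this buffer contains no added reductant. Organs differ in blood, collagen and endogenous reducing substances, but complex protein mixtures average out much of the variation. Errors of roughly tens of per cent are plausible, whereas erasing the result would require about five times as much uterine as kidney protein, consistently across mice. That is unlikely and would be obvious on a total protein stain.

Extraction also assumes that the tissue disperses. Uterus is fibrous, and leaving insoluble matrix behind could modestly enrich its lysate for cellular proteins. However, sonication in SDS solubilises membrane proteins well, and there is no reason to expect kidney to retain most of its receptor. Denaturation also makes the same tag similarly accessible in every organ, while the blank wild-type lanes and unsaturated signal support specificity and comparison.

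We may conclude that uterus is the richest of these three organs in NPR2 per unit of extracted protein, at roughly five times the kidney level, with little in liver. The ranking is firmer than the exact ratio, which a dilution series of uterine lysate would refine. These are whole-organ averages of receptor abundance, so they do not measure cyclase activity or exclude high expression in a small population of kidney or liver cells.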